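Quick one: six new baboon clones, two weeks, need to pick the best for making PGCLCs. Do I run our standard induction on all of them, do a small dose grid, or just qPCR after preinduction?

Run your standard induction on all six, twice, then use any spare capacity for a small dose grid on the best two. That measures what you actually care about. qPCR after preinduction shows whether the cells responded, but is an unreliable way to rank PGCLC yield, and a full grid now would cost you the independent repeat.

In week one, induce all six side by side at similar confluence and passage, with a known good line if you have one. Around 8 to 12 aggregates per clone, plus a few without BMP4, is usually enough for flow, with extras for staining. If your preinduction contains BMP4 and a WNT agonist, make the BMP4-free aggregates a full test condition and set gates on undifferentiated cells. Further BMP4 can suppress induction in some lines after that preinduction, though this may not hold in baboon.

Read out on day 4 using markers you've validated in baboon, and confirm identity by SOX17 and TFAP2C co-staining, ideally with OCT4 or NANOG. SOX17 alone also picks up endoderm. Record PGCLCs per aggregate as well as percentage, since a tiny, dying aggregate can give a flattering percentage.

In week two, repeat from a fresh passage, adding half and double BMP4 for the two leaders. Keep the zero dose for any clone that did well without aggregate BMP4. Choose the clone that does well both times and grows cleanly. Treat a gap of a few percentage points as a tie, and keep the runner-up as a backup.

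A grid is the better starting point only if your protocol has never worked in baboon. In that case, try two preinduction lengths and two BMP4 doses on a couple of clones, plus zero aggregate BMP4 if your preinduction includes it. Do the same in week two if all six induce poorly, prioritising timing because clones often differ in when they become competent. If you can't get flow working, use stained aggregates or day 4 qPCR for SOX17, TFAP2C, PRDM1 and NANOS3, which is more informative than testing after preinduction.

Freeze a few vials of every clone before you start, and keep maintenance plates going so the second run isn't waiting on cells. Karyotype the winner before you build a project on it.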